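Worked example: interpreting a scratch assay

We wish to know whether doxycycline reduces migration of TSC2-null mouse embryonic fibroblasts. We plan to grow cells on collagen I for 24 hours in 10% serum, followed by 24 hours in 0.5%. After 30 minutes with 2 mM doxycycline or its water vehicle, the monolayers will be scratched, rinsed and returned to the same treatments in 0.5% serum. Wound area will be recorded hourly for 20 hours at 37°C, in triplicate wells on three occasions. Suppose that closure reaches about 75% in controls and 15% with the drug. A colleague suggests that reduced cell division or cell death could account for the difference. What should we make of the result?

The obvious reading is that doxycycline strongly inhibits migration, since treated wounds close only a fifth as much as controls. That reading requires the treated cells to be healthy, and the difference to be too large for cell division to explain.

Division is the weaker of the colleague's two explanations. A day in 0.5% serum slows proliferation, and the assay lasts only 20 hours. TSC2-null cells can keep cycling in low serum, so division may contribute, but fibroblasts close a scratch mainly by crawling. Stopping division alone would be unlikely to cut closure from 75% to 15%.

Cell injury is much more serious because of the dose. Doxycycline at 2 mM is roughly 1 mg/mL, about a thousand times the amount commonly used for inducible gene expression and a few hundred times therapeutic plasma levels. Tens of micromolar can already impair mitochondrial translation and growth. At 2 mM, the drug is also comparable in concentration to the medium's calcium and magnesium, which it chelates and which cells need for adhesion. Low serum provides little protein to bind it. Over 20 hours, we should expect substantial toxicity, probably with rounding, detachment and death. The water controls share none of this, and replication would simply reproduce it.

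We should first check whether 2 mM was meant to be 2 µM, and inspect the hourly images for retraction and cell loss. We should then repeat the assay over roughly 1–50 µM, with live/dead staining and cell counts under the same conditions. Tracking individual cells at doses that preserve viability would measure movement directly.

The colleague's concern about cell death holds. The reduced closure most likely reflects toxicity and does not establish a specific effect on migration.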